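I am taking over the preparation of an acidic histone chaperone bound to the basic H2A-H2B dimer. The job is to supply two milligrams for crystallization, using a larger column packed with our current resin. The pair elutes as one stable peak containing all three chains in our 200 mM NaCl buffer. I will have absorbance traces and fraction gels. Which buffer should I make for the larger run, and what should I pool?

A hasty choice based on the opposite charges would have me strip out the salt and put a good preparation at risk. I could lose free histones to the resin or encourage nonspecific association, with nothing gained.

Almost salt-free gel filtration has its place when charge-driven partners fail to stay together in ordinary buffer. Adenovirus C5 hexon and human lactoferrin are like that, holding at 5 mM NaCl and largely separating at 10 mM. If I had an untested pair, or one that eluted apart, I would compare 5 mM with our usual salt before ruling out binding.

But my proteins already travel together at 200 mM, and all three chains are present in the peak. Whatever forces hold this complex, they tolerate this buffer and this resin. There is no hidden binding for a low-salt run to uncover.

I'll make the usual 200 mM NaCl buffer, equilibrate the larger column, and check the fractions by SDS-PAGE as always. I'll pool those containing the chaperone and both histones.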